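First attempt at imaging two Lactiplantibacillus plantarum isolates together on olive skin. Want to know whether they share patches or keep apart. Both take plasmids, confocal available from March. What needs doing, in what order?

Label one isolate green and the other red, and have both validated before March. I'd work in this order:

- Check antibiotic sensitivities and cross-inhibition, since plantaricins could keep the isolates apart.
- Electroporate in matching plasmids carrying constitutive, codon-optimised sfGFP or mCherry, typically selecting on 5 to 10 µg/ml erythromycin or 10 µg/ml chloramphenicol. Make both colours of each isolate.
- Compare growth and attachment with the parents, and measure plasmid retention over a week without antibiotic.
- Compare single-strain biofilms of all four with the parents under a microscope, and pick a green and red pair that look unchanged. A construct may make one isolate clump even when growth and attachment seem normal, though how often is unknown.
- Check uninoculated skin on any fluorescence microscope, because cuticle and chlorophyll both glow. Keep olive variety and processing constant.
- Pilot whole olives in sterile olive brine at about 4% salt with 10⁶ to 10⁷ CFU/ml, using each isolate alone and a 1:1 mix. Plate at days 1, 3 and 7.
- In March, image thin, rinsed peels under a coverslip with a spacer. Scan sequentially, collecting mCherry below 640 nm to limit chlorophyll signal. Take five to ten random stacks per olive, from three olives in each of three runs.

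Using only strains that match their parents, include a colour swap and each isolate mixed with itself in both colours. Clonal growth alone makes patches, so only segregation beyond that baseline counts, which you can measure in daime or BiofilmQ.

Before imaging, give peels an hour in aerated neutral buffer, because acid dims GFP and both proteins need oxygen to mature.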